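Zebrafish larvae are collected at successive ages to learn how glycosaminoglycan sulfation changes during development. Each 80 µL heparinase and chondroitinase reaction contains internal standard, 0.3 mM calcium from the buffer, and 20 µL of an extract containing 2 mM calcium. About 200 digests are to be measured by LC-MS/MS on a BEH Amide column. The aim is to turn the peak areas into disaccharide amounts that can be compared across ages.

The usual approach is to heat, ultrafilter and trust the internal standard, but an internal standard cannot correct for overlapping isomers.

To see why, suppose isomers A and B share a mass transition. The area assigned to A is pA + qB, where A and B are their true areas and p and q are the fractions falling in A's integration window. Good separation gives p near 1 and q near 0. The relative error is (p − 1) + qB/A, so a minor isomer is readily inflated by an abundant neighbor.

Resolution must therefore last throughout the series. With calcium-containing digests, BEH Amide reportedly loses it quickly unless EDTA is present. Calcium survives heating and crosses ultrafilters, which leads to the following procedure.

1. Calculate the load as buffer calcium + extract calcium × extract volume / digest volume. Here it is 0.3 + 2 × 20/80 = 0.8 mM. Verify that 2.5 mM EDTA remains in excess once magnesium is counted.
2. Add EDTA only after digestion, because the enzymes use calcium. Adding volume v of stock C to volume V requires Cv = 2.5(V + v), so v = 2.5V/(C − 2.5). For 80 µL and 50 mM stock, v is 4.2 µL. Calibrators and blanks receive identical treatment.
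3. Heat the sealed reactions at 95 °C for 10 minutes, then clarify at 3,400 × g for 5 minutes.
4. Repeat that spin through 30 kDa regenerated cellulose. Polyethersulfone and polypropylene filter plates can contribute PEG-like ions, so screen water and acetonitrile washes beforehand for 44 Da repeats.
5. Add an equal volume of acetonitrile in glass inserts, and inject on a column conditioned to stable separation with processed pooled extract.

The algebra is exact, but the column effect is sparsely documented, its cause inferred and the dose unoptimized. Validate larval extracts separately, following a pool's retention, peak width and resolution. Measure suppression with and without EDTA on a spare column, and if it is large, use a smaller excess or send the EDTA window to waste.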